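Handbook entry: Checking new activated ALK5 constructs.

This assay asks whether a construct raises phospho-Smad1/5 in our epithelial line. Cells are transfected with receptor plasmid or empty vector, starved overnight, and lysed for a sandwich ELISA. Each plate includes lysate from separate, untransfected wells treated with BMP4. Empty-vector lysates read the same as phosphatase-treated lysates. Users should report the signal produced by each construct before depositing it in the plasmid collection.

Use the ordinary comparison with empty vector. An overexpressed receptor can lower a phospho-signal when a related receptor is already producing it, probably by taking away a partner that both need. In that setting, loss and gain must be assessed separately. Here, the vector lysates read the same as dephosphorylated material, so there is no measurable endogenous signal to suppress. Extra wells with added type II receptor are unnecessary.

1. Seed equal cell numbers and use equal total DNA in every transfection. Density and DNA load can both affect signaling.
2. Starve all wells for the same period. This keeps the starting conditions comparable.
3. Lyse on ice with protease and phosphatase inhibitors, omitting the latter from the phosphatase control. The modification is otherwise easily lost during handling.
4. Load equal protein in duplicate at two dilutions. Use readings within the assay's linear range, because saturation hides differences between constructs.
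5. Confirm that the BMP4 control is clearly positive and that the vector remains at background. These checks show that the assay worked and the cells behaved as usual.
6. Check receptor expression and total Smad1/5 by blotting. A construct that was never expressed cannot be judged inactive.
7. Calculate the induced signal as the construct reading minus the vector reading at the same dilution. Avoid fold changes, since dividing by a baseline near zero gives unstable values.
8. Repeat with independent transfections on at least three days, and report the mean difference with its confidence interval. Duplicate ELISA wells capture only technical variation.

Record a reproducible increase as phosphorylation induced by the construct, and deposit the plasmid. Note the cell line and starvation conditions on its record, since those are the conditions to which the result applies.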